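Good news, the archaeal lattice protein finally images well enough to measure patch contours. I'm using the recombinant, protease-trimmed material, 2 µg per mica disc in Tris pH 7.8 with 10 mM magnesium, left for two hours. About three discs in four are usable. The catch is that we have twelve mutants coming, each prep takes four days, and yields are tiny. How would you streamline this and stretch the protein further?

I would shrink the mica first. A 3 mm disc glued to Teflon takes 3 to 5 µL, so at your present concentration you should need several times less protein. Keep the buffer and two-hour incubation, use a humid chamber, and set up two discs per mutant, giving about a 94% chance of a usable one if failures are independent.

Purify three or four mutants in parallel with batch resin or spin columns, and freeze single-use aliquots in low-binding tubes once you know wild type survives thawing. You could also test half the concentration overnight on wild type.

If trimming only removes a His tag, try 100 to 200 ng of uncut wild type at pH 6.5 without magnesium. The tag can tether sheets to mica, saving protein and possibly preserving curvature, though your lattice may need magnesium to assemble.

Otherwise keep the trimming, and check it by gel for each mutant, since leftover extensions could change patch shape. Fix the protocol before starting the series, and include wild type in every batch.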